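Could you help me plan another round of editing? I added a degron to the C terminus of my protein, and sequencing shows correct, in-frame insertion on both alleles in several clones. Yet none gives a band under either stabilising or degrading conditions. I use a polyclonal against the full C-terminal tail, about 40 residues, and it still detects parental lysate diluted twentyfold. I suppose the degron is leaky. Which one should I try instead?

Hold off on editing, because these clones may contain plenty of fusion. Serum against a short tail can depend almost entirely on an epitope that tagging destroys, and denaturation will not repair it. Your parental dilution measures sensitivity to the untagged protein only. There is little evidence on how common this is, but you can settle your own case quickly.

First, get an antibody that binds far from the C terminus. Run the parental line and your clones under both conditions, and probe matching blots with it and your serum.

Next, examine the stabilised clones for a band at the native apparent mass plus the degron mass. If only the new antibody finds it, the fusion is expressed, and your serum is useful only for spotting residual native protein. If neither finds it, expression is unconfirmed, and leakiness remains one possibility.

Finally, once you can see the fusion, measure 1 − (degrading signal / stabilised signal), corrected for loading and within the linear range. Set the detection limit with diluted stabilised clone lysate. Judge the degron on those measurements.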